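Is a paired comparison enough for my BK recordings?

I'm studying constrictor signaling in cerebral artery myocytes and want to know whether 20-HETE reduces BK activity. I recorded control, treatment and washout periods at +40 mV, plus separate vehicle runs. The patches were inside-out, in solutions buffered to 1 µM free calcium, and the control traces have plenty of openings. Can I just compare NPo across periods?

Yes. That comparison becomes unreliable in cell-attached patches when an agonist raises cytosolic calcium, activating BK channels and hiding its own inhibitory effect. There you would first elevate calcium with ionomycin in calcium-containing saline.

Your patches are excised, however, so the buffer fixes calcium at the channels' inner face, and you already have ample activity. Go ahead and calculate 1 − NPo(20-HETE)/NPo(control) for each patch. Compare that with your vehicle runs and look for recovery on washout to distinguish inhibition from rundown. Report the result as an effect in excised membrane.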